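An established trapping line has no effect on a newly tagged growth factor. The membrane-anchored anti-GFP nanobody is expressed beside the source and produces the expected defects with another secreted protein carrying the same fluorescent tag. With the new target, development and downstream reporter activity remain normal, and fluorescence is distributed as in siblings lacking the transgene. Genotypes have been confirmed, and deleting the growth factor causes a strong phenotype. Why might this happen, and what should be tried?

The trap probably isn't capturing this ligand, so normal development doesn't show that dispersal is unnecessary. A compatible tag doesn't guarantee capture, and the cause isn't always identifiable.

The tag may be cleaved off, leaving untagged ligand to signal. Check the insertion site and run an anti-GFP western, including extracellular material if possible. If it is cleaved, retag within the mature domain.

Alternatively, the trap may be expressed too late or on the wrong cell surface. Expressing it earlier in the source cells, or targeting it apically or basolaterally, tests this.

The tag may also be masked. Intact, secreted fusion that fails to bind nanobody beads under native conditions would suggest this, and calls for a longer linker or another tag position.

Without a clear fix, try expressing the ligand's own receptor, in the isoform that binds it, in nearby bystander tissue. In C. elegans, EGL-15(5A) in muscle captures the FGF EGL-17 where Morphotrap fails. For your ligand, confirm accumulation on the sink and depletion at target cells. Expect partial effects, and inspect the sink tissue, since the receptor might signal.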